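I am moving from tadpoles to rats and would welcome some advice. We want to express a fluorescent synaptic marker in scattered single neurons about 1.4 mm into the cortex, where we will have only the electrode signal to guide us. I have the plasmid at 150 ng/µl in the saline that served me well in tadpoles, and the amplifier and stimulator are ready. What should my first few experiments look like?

Remake that plasmid mixture first. Saline works in tadpoles, but in mouse cortex it can fail completely even while contacts look excellent. The evidence is from one group, and applying it to rats is an extrapolation, but potassium gluconate is the better starting choice.

Keep your DNA concentration and use 125 mM potassium gluconate with 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP. Aim for pH 7.3 and 290 mOsm, adding a fluorescent dye before filtering.

Creep forward under 15 mbar until resistance has grown by 8–10%, then remove the pressure and avoid suction. Listen for 1–2 minutes. A quiet cell should be made to spike with 10–200 nA for 2–5 ms, or else left behind. For delivery, try −12 V for one second at 50 Hz, with 0.5–2 ms pulses.

Section two or three rats 4–7 days afterwards and look for expression at your recorded positions. Your tadpole protocol can stay as it is, since you have already validated it.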